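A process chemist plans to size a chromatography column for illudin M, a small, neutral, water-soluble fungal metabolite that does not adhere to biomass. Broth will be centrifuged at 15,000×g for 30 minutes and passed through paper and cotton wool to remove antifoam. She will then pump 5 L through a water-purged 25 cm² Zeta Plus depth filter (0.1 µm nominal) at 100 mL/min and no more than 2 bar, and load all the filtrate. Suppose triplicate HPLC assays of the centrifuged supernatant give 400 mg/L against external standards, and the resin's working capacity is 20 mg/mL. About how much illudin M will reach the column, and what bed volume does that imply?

I picture a molecule of illudin M leaving the centrifuge dissolved in the supernatant. It does not cling to biomass, and the 400 mg/L was measured after the pellet was removed, so 5 L starts with 2 g. It then passes briefly through paper and cotton. Being water-soluble, it has little reason to follow a trace of antifoam or stay on the fibres, beyond the liquid that wets them.

Next it spends a matter of seconds inside the depth filter. It is hundreds of times smaller than the nominal pores, so it cannot be sieved out, and it has no charge for the positively charged medium to grip. Could weak adsorption still matter? To remove even 10%, a pad weighing roughly a few grams would have to hold 200 mg, or several percent of its own weight. I would expect that of activated carbon, but not of an ordinary cellulose and filter-aid pad. Any minor binding should level off early in a load of 200 mL per square centimetre. The purge water dilutes the first filtrate without removing product, and the liquid left behind is roughly tens of millilitres, around 1% of the batch.

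Then the molecule waits in the receiver. Filtration takes 50 minutes at the set flow, and longer if this heavy loading clogs the pad and she has to slow down or change it. That would mainly cost time, since a compound that has accumulated over days in broth is unlikely to decay appreciably in a few more hours under similar conditions.

I therefore expect nearly all of it to reach the column intact, roughly 1.9 to 2.0 g. At a working capacity of 20 mg/mL, that implies a bed of about 100 mL, or 110 to 120 mL if she wants an ordinary operating margin.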